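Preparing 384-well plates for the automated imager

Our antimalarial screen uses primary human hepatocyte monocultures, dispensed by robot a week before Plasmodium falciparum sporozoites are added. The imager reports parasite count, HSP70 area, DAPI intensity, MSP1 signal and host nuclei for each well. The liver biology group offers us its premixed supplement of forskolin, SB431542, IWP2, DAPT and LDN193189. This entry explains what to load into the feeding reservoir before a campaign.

1. Load serum-free Williams' E plus B27 as the reference. The premix maintains differentiation, but expect it to give no more parasites, and probably fewer and smaller ones, which small wells can ill afford.

2. Assign separate pilot wells to the reference, 10 µM SB431542, 5 µM DAPT, 0.5 µM IWP2 and the premix. SB431542 and DAPT suit counting screens, while IWP2 suits size readouts. Their separate benefits do not predict their combined effect.

3. Use one donor and sporozoite batch per pilot, and scatter the conditions, so that batch and position cannot imitate a medium effect.

4. Schedule daily feeds from the day after seeding, restarting after the three-hour inoculation. Switching to serum-containing medium erases the IWP2 benefit.

5. Scan on days five and seven, when size differences are visible. Pool wells to measure about 100 schizonts, and check host nuclei for cell loss.

6. Approve a blend only if it surpasses both the reference and its best component across at least three independent pilots. Smaller blends are untested, and the premix evidence comes mostly from one strain.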